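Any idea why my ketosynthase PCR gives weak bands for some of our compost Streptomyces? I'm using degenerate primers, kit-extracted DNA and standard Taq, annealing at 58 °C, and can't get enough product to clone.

The likeliest cause is the high GC content of Streptomyces DNA, around 72%, which standard Taq handles poorly. I'd add 5% DMSO or 1 M betaine, denature at 95 °C for 5 minutes initially, and run 35 cycles. A polymerase with a GC buffer is the next step, though many proofreading enzymes won't accept primers containing inosine.

If that isn't enough, consider these in order:

- The primers may match some strains poorly. Run a gradient from 52 to 64 °C with the additive present.
- Each variant in a degenerate pool is scarce, so raise each primer to about 1 µM.
- Some preps may be dilute or inhibitory. Aim for 10 to 50 ng, and re-extract young mycelium with lysozyme if yields are low.

To separate these quickly, run the gradient on one good and one weak isolate, alongside 16S reactions on neat and 1:10 DNA. Improvement on dilution indicates inhibitors, while strong 16S points back to the ketosynthase reaction. Stubborn isolates may need another primer set, or may lack that ketosynthase class.

For cloning, pool three or four reactions and gel purify into a small volume. A-tail the product if you use a proofreading enzyme before TA cloning, and sequence several clones per isolate, since one band often contains different ketosynthases.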